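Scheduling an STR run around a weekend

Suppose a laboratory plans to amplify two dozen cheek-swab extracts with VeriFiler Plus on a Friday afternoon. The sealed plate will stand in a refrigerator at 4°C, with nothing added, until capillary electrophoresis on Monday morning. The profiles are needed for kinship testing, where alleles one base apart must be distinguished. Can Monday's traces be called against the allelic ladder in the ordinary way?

An STR profile arises when dye-labeled PCR fragments are separated by length, so it records their size at injection. Taq remains active after cycling, and in the AGCU Y43CS Y-STR kit it lengthens susceptible alleles by about one base, even under refrigeration. Such products need freezing, EDTA or formamide straight after cycling if they must wait.

This plate, however, contains VeriFiler Plus products, which show no such shift over ten days at 4°C. Three days falls comfortably within that period. The laboratory should refrigerate the plate as planned and call Monday's alleles normally.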